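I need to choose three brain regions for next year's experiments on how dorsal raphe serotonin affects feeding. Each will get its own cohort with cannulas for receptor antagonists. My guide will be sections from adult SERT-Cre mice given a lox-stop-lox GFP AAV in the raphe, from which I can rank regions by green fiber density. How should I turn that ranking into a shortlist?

My ranking will measure GFP, and this vector can express without Cre. Even with mostly serotonergic cell bodies, I could spend a cohort on a region whose green fibers come from other neurons.

Before choosing, I'll co-stain every candidate field for GFP and the serotonin transporter. In confocal stacks, the transporter must follow the green fibers through successive planes, with nearby serotonin axons stained at the same depth. GFP-only fibers go in a separate, unconfirmed column. I'll rank only the confirmed fields and place cannulas in the top three.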